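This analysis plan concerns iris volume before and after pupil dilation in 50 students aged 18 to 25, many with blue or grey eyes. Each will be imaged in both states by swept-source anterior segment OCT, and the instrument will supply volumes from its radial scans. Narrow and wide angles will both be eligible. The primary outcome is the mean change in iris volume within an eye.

We will verify the iris outlines before calculating any change. In older, undilated eyes, the CASIA SS-1000 with V.7J.8 clips the root and pupil margin even on clear scans, giving volumes about 7-10% under expert tracing. Our young, often pale and dilated irises could be clipped by a different amount, so we will neither borrow that percentage nor assume that it cancels on subtraction.

The root and margin will be inspected in all eyes. Two readers will independently edit about 10 eyes, covering the range of angles and both pupil states. On every slice they will extend the iris to the ciliary body junction and pupil margin, set the recess at the angle apex, and mend stray posterior iris and anterior lens lines. They will then recompute the volumes.

We will compare the size of their corrections with the difference between readers. If the readers disagree by as much as they correct, iris volume will be reported as uncertain. If the corrections clearly exceed that disagreement and matter for the dilation effect, we will edit every scan.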